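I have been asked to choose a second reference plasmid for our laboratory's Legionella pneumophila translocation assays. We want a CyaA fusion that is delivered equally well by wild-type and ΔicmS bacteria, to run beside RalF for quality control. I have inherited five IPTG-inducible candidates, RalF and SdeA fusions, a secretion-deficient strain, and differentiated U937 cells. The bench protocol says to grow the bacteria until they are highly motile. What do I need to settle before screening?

I need to settle the harvest time, or I could discard every good candidate. High motility means post-exponential cultures, and as ΔicmS cells enter stationary phase, ClpAP breaks down DotL, the transporter's coupling protein. A perfectly independent fusion would then be delivered less well by the mutant. Growing the strains side by side will not help, because the wild type keeps its DotL. Fortunately, Dot/Icm works during exponential growth, and I can supply the fusions with IPTG.

First, I will follow both strains hourly from early exponential into stationary phase, recording density and blotting equal cell amounts for DotL. I want a late exponential window in which the mutant still matches the wild type. Someone else's optical density may not transfer to our instrument.

Second, I will choose an IPTG concentration that gives detectable, comparable fusion levels, add it in early exponential phase, and allow about 2.5 hours. That duration is a practical choice and has not been shown to be optimal. If it would carry me past the window, I will induce sooner.

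Third, I will harvest both strains inside the window, while density is climbing, regardless of motility. I will wash them, spin equal numbers onto the U937 cells, and measure cAMP an hour later.

Fourth, I will use the secretion-deficient strain as background and calculate (mutant cAMP − background) / (wild-type cAMP − background) for each fusion. RalF should come out close to one and SdeA much lower. If RalF is down despite equal expression, I will repeat with an earlier harvest. RalF can also locate the window if we have no DotL antibody. Should doubt remain, overproducing DotL ought to relieve this indirect defect.

Finally, I will pick a candidate with a clear signal and a ratio reproducibly near one. Its instructions will specify this timing for inducible fusions in ΔicmS comparisons. Our ordinary infections can keep using motile cultures, and ΔicmW or another background will need its own DotL check.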